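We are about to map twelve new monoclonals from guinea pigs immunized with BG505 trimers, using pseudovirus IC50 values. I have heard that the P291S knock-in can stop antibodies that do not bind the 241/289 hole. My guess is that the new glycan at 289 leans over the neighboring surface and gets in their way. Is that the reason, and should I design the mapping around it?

The effect is real, and you should plan for it. At least one guinea pig lineage binds C3/V4 and fails against P291S, while neutralizing the 241 knock-in about as well as the parent. Your explanation is possible, but it has not been demonstrated. The substitution also takes away a proline, which might remove a contact or alter local folding. You need the same experiment whichever is true.

1. Titrate each antibody in duplicate against the parent and against S241N, P291S and T465N as individual viruses. Keeping 241 and 289 apart matters greatly, because a double knock-in would hide the contrast that exposes this lineage.

2. In the same run, include mutants lacking the glycans at 339, 363 and 392, and those altered at 357–360 and 396. Each abolishes neutralization by that lineage, whereas hole antibodies withstand most of them.

3. Run VRC01 on every virus. If its potency moves markedly, check that mutant before interpreting it.

4. Take P291S loss with preserved S241N activity and dependence on glycans 339/392 as support for C3/V4. Loss at 357–360 or 396 by itself says only "C3-region", since C3/465 antibodies are impaired as well.

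5. Among C3-region antibodies, lean toward C3/465 when T465N causes loss and the other two knock-ins are largely tolerated. How well T465N separates these sites is still unknown, and alone it identifies nothing, because it also affects some macaque V1 and gp120/gp41 interface antibodies.

6. Take S241N loss with activity surviving N339A and the 357–360 change as support for the hole. Confirm by negative-stain microscopy, since some fusion-peptide antibodies are also blocked by S241N.

The panel's error rate has not been established, so imaging one antibody from each group is a useful check. Put all twelve through the full panel, and record any with only a P291S loss as "P291S-sensitive, epitope unresolved".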